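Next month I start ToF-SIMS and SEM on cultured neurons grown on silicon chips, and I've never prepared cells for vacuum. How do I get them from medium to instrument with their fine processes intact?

Prepare separate chips for each instrument, because the fixation and solvents that suit SEM remove or alter what ToF-SIMS measures.

For SEM, rinse gently in warm buffer and fix in 2.5% glutaraldehyde in 0.1 M cacodylate or phosphate for 30 to 60 minutes, starting at 37 °C. Rinse, postfix in 1% osmium tetroxide for 30 minutes in a fume hood, and rinse again. Dehydrate through 30, 50, 70, 90 and three changes of 100% ethanol, five to ten minutes each. Critical point dry, then coat with 3 to 5 nm of platinum and image at 2 to 5 kV. Hexamethyldisilazane is a reasonable substitute for the dryer. Never let the chip surface dry between changes, since surface tension snaps neurites.

For ToF-SIMS, dip live cultures in 150 mM ammonium formate near pH 7.4 two or three times, for a few seconds each, to remove salt. Wick the edge, plunge into liquid nitrogen-cooled propane or isopentane, and freeze-dry overnight from about minus 80 °C, warming under vacuum. If there is a cold stage, frozen hydrated analysis preserves diffusible ions better.

Keep silicone, including PDMS, away from these chips, and include a coated, cell-free blank. Analyse promptly, and photograph the live cells first so you can recognise damage. For both images of one cell, run SIMS first, then coat for SEM.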